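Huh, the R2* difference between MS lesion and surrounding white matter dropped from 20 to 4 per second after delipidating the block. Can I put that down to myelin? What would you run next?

Probably much of it, but you can't assign the whole 16 per second to myelin yet. Delipidation can also remove iron, which is abundant in oligodendrocytes and often depleted in lesions, so either loss would flatten the contrast. Hydrogel/SDS clearing can swell tissue to as much as triple its volume, diluting what remains, and PBS won't fully reverse that. Fixative washout may contribute too.

I'd run these in order:

1. Check absolute R2* in both regions. Myelin or iron loss should bring white matter down towards the lesion. If the lesion rose, look for bubbles or misregistration. Confirm that temperature, buffer and orientation to B0 matched.
2. Compare volumes between scans. If SDS clearing swelled the block, shrink it to about its original size in 47.5% 2,2′-thiodiethanol (TDE) and rescan before staining. Some contrast may return, suggesting dilution, though this is uncertain in lesions. TDE itself alters relaxation, so include a vial of the medium.
3. Reconstruct susceptibility maps if you saved the phase. Losing diamagnetic myelin makes white matter more positive relative to the lesion, while losing iron makes it more negative, although the two can cancel.
4. Stain treated and adjacent untreated tissue with Luxol fast blue and DAB-enhanced Perls or Turnbull. Quantify iron by ICP-MS if possible. PLP staining can persist after the lipid has gone.
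5. Split another block between delipidation, iron extraction with deferoxamine, and buffer alone, including lesion and white matter in each piece. Measure R2*, susceptibility and volume before and after, washing in PBS for several days before both scans.

If iron holds steady, myelin staining disappears and contrast stays low at the original volume, the attribution is reasonable. Otherwise, report that contrast fell 80% after processing, alongside the volume change and any TDE result.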